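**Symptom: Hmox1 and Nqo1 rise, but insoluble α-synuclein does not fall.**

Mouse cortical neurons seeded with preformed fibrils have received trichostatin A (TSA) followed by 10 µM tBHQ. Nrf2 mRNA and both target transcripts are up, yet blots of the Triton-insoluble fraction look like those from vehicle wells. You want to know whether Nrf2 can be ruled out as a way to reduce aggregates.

**Likely cause:** The activator may be giving a false negative. At this concentration, tBHQ also stresses neurons independently of Nrf2. Oxidative stress promotes aggregation and could offset the benefit, though this mechanism has not been established. Target induction alone therefore cannot validate the treatment.

**Check:** Treat separate astrocyte and astrocyte-free neuronal cultures for 8 hours with tBHQ (1, 10, 50 µM) or CDDO-TFEA (5, 50, 250 nM). Quantify Srxn1 mRNA in the astrocytes, because neurons repress Nrf2, and Jun mRNA in the neurons. Score neuronal survival at 24–48 hours. Compare the compounds where their Srxn1 responses match, and reject any dose that raises Jun or kills cells.

**Fix:** Repeat with 1 µM TSA for 8 hours, then 24 hours of an effective dose that passed. This will probably be 250 nM CDDO-TFEA, although it too is an electrophile and must pass in your cultures. Insoluble α-synuclein should now fall while soluble monomer is spared. Credit Nrf2 only if the fall requires both drugs and disappears in Nrf2-knockout neurons.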